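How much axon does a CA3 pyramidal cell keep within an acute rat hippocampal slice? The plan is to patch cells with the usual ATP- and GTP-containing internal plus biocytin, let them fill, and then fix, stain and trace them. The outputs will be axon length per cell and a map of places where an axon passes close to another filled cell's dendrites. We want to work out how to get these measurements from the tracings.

Begin with how a tracing arises. Biocytin diffuses from the pipette along the cell's processes, and staining reveals where it went. A visible branch therefore requires continuity with the soma and adequate filling. Axon length follows as the sum of the traced segment lengths, and putative contacts are the sites where a filled axon closely apposes a filled dendrite.

An electrically detected connection requires something further, namely that the synapse transmits during the recording. That is where the usual internal causes trouble in rat CA3 slices. With ATP and GTP present, under 1% of pyramidal pairs appear connected, compared with about 4% without them. Counting functional connections therefore calls for omitting both and taking the result as a minimum.

Transmission enters neither of your two quantities. Long axons and putative contacts remain visible with standard solution, so nothing in this derivation requires a new recipe. Label the appositions as putative, since light microscopy cannot show that they are working synapses. Then fill with your usual internal, trace each arbor, and sum its segments.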